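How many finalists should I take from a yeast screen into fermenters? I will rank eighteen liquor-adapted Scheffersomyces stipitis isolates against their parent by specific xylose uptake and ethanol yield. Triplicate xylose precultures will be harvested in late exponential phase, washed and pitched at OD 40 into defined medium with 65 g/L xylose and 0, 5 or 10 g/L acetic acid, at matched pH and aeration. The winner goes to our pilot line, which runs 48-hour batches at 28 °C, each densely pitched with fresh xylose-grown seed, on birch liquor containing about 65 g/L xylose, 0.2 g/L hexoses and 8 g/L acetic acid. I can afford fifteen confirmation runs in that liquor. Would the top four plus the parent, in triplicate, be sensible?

Four is enough if the screen ranks isolates under conditions close to those of the pilot line, and yours does. The xylose concentration matches, the acetic acid levels bracket 8 g/L, and both stages use a dense pitch of xylose-grown cells.

With S. stipitis, a natural worry is that a xylose-only screen misses glucose repression and a slow switch between sugars. At 0.2 g/L, however, the hexoses should disappear quickly after pitching, so that transition is unlikely to matter. Likewise, OD 40 could conceal poor growth or a long lag from a small inoculum, but your process does not ask the cells to grow from one. Fresh seed for every batch also makes survival through repeated recycling irrelevant. Oxygen supply strongly affects ethanol yield in this yeast, though matched density and aeration make the comparison fair, and the fermenters will test whether it carries over.

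The remaining risk is that birch liquor contains phenolics or furans absent from the defined medium, which could reorder the isolates. I would expect some shuffling among close competitors, but all eighteen were adapted to liquor, dense pitching softens such inhibition, and your confirmation runs use the real material. You cannot be certain that the very best isolate is in the top four, although you are likely to capture one close to it. Taking six in duplicate would widen the field at the cost of weaker comparisons just when you need to choose.

So yes, take the top four plus the parent, in triplicate. Rank them on uptake and yield at the 5 and 10 g/L acetic acid levels you already have, and send forward the one that most convincingly beats the parent on ethanol production in liquor over 48 hours at 28 °C.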